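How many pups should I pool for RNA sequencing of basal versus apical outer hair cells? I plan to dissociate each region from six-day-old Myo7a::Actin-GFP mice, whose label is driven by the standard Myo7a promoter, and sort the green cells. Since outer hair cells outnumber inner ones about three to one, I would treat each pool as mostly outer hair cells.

First find out which cells are green. Image a few intact day-six cochleae at identical settings, with MYO6 staining to reveal all hair cells, and tally the labelled fractions of inner and outer cells in each turn. At this age, the line labels inner cells clearly, apical outer cells weakly and basal outer cells hardly at all. Your basal pool would be mainly inner hair cells, however many pups you used. For dim targets, try a Myo15-driven reporter, which still has to prove itself by that same tally. Set pup numbers only once your label covers outer cells in both regions.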